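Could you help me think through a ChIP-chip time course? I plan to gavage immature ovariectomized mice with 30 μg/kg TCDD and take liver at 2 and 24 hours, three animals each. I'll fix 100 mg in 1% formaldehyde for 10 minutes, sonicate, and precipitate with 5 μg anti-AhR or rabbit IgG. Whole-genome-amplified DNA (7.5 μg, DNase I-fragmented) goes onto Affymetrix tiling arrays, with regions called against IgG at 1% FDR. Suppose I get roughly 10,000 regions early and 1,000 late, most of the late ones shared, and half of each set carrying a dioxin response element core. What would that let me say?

After gavage, TCDD reaches the hepatocyte and binds cytosolic AhR, which enters the nucleus and pairs with ARNT. By 2 hours, receptors are cycling on and off accessible chromatin. At 24 hours the ligand is still present, since its half-life in mice is a week or more, but receptor degradation and negative feedback have had time to act. Promptly minced and fixed liver should preserve both states, and weaker late binding is biologically reasonable.

Amplification and hybridization could create false regions, particularly among those without a motif. However, IgG passes through the same steps, so much of the sequence bias cancels. Sparse IgG DNA amplifies noisily and open chromatin can precipitate nonspecifically, so the true error rate may exceed 1%. Still, explaining the motif-free half would require about 5,000 false early regions against a nominal 100. A general processing artefact should also appear at 24 hours, when only 1,000 regions are called in total. It is unlikely to dominate.

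The motif needs a sense of scale too. Allowing for CpG depletion, the GCGTG core occurs roughly once every 2 to 3 kb, so about a third of 1 kb regions would contain one by chance, and more near CpG-rich promoters. Any claim of enrichment therefore needs a background matched for length and CpG content.

The result would support widespread AhR association with liver chromatin at 2 hours, contracting by 24 hours to a much smaller detectable set, mostly at the same locations. About half the regions lack the canonical core at either time, which is compatible with tethering, looping or variant sites but does not distinguish them. Tenfold fewer calls need not mean tenfold less occupancy, and showing that a particular site is TCDD-induced or regulates a gene requires vehicle or expression data. ChIP-qPCR on unamplified DNA would confirm the sites chosen for follow-up.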